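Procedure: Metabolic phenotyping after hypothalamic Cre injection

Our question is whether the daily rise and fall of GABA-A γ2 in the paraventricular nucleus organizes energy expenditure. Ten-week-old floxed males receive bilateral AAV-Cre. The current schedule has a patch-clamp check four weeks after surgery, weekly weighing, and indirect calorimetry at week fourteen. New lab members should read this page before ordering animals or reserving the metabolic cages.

An early recording is insufficient, because disinhibited neurons can die by weeks eight to twelve, leaving calorimetry to measure a lesion.

1. Predict the effects of cell loss. Lesions here produce obesity and flat rhythms too.

2. Above all, reserve mice for weeks four, eight, twelve and fourteen. Stain for cleaved caspase-3 and count neurons without relying on the reporter, since patching finds only survivors. Include Cre-injected wild types to detect vector toxicity.

3. Begin calorimetry early, so you can see whether changes precede degeneration.

4. Test rhythmicity in floxed mice carrying a Cre-activated constitutive γ2 copy, which preserves inhibition. Inject adults, because development may compensate.

5. Confirm near-normal, constant protein at four times of day, persistent inhibitory currents without a day–night difference, and endpoint survival. These show that you changed timing alone.

6. To separate responsiveness from mean activity, add Kir2.1 and NaChBac groups. Check survival, and compare c-Fos after fasting and two hours of refeeding.

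Evidence for the degeneration timeline is mostly qualitative, so rely on your own histology.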